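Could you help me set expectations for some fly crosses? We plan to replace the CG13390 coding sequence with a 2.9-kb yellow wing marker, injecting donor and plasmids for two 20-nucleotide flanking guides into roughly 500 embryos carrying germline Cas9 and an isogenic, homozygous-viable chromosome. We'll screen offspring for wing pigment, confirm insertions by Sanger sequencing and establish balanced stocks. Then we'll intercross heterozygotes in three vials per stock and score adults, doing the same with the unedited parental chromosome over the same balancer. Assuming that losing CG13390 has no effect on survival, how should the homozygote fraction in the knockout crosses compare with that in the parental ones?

The edited chromosome starts as a copy of an isogenic, homozygous-viable one, so any survival difference must be acquired during editing or stock construction. In the injected germline, Cas9 could cut elsewhere and leave a recessive lethal. To mislead, that cut would have to occur at a sufficiently similar sequence, disable an essential gene and remain linked to the marker. With two guides chosen for unique targets in the compact fly genome, this combination is uncommon. Hits on other chromosomes tend to be lost during balancing and do not segregate with the knockout. A linked hit would usually appear as one exceptional stock, whose chromosome would be viable over an independent allele or a deficiency.

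At the intended site, replacement could also disturb a neighbouring gene. It would have to reduce an essential function substantially to change adult counts, and nothing given points to that. A look at the annotation for overlapping or nested genes, together with the junction sequencing, covers the main possibilities. The yellow marker itself should have little effect on survival.

In the intercross, the chromosome passes into zygotes in the proportions one quarter homozygous, one half balanced heterozygous and one quarter homozygous for the balancer. With a standard autosomal balancer, the last class dies before scoring, leaving one homozygote for every two heterozygotes. Balancer carriers may survive somewhat less well or emerge later, but the parental crosses use the same balancer and share that bias. Scoring should use the balancer's dominant marker, since both surviving knockout classes carry the wing pigment marker.

The knockout and parental crosses should therefore give essentially the same homozygote fraction, about one third of adults, or slightly more in both if the balancer carries a fitness cost.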